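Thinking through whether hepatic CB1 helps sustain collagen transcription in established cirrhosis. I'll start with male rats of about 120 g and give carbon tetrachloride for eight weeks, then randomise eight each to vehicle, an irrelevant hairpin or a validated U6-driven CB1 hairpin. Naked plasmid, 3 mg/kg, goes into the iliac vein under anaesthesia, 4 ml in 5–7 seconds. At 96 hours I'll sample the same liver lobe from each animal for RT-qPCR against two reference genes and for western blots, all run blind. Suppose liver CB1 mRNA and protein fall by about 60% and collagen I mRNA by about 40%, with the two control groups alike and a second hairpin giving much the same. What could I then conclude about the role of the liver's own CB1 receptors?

What separates my treated rats from their controls, apart from CB1 silencing? Anaesthesia, fluid load and recovery from carbon tetrachloride are shared. The irrelevant hairpin matches bacterial DNA and hairpin burden, and it behaves like vehicle. Sequence-specific off-target effects would not cancel, but two independent hairpins would have to lower collagen similarly by accident, which is unlikely.

I do wonder about delivery. After eight weeks the rats may weigh roughly 300 g, making 4 ml little more than 1% of body weight, well below the usual hydrodynamic 8–10%. Beforehand, that would make me doubt getting much knockdown in a scarred liver, and it justifies a small pilot. But in the result I'm supposing, hepatic CB1 mRNA and protein both fall, and only with the targeting sequences. Failed delivery would not produce that pattern.

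The other thing my controls cannot cancel is CB1 silencing outside the liver, since the injection is systemic and U6 is not tissue-specific. Could liver CB1 and collagen both be falling secondarily? That would require substantial transfection of another organ, followed by a signal strong enough to lower hepatic CB1 by 60% within four days. Naked plasmid is degraded in blood within minutes, is cleared largely by the liver, and has essentially no access to the brain. Some uptake in kidney, heart or tissue near the vein is possible, but a weak pressure pulse would make that inefficient too. Direct hepatic silencing is much the simpler explanation, and checking CB1 in kidney and fat would test it cheaply.

I would conclude that the liver's own CB1 most likely helps sustain collagen I mRNA in this model at 96 hours. I could not yet say which liver cells are responsible, or whether the fall reflects less transcription per cell, faster message decay or fewer activated stellate cells, and regression of existing scar would need its own measurement.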